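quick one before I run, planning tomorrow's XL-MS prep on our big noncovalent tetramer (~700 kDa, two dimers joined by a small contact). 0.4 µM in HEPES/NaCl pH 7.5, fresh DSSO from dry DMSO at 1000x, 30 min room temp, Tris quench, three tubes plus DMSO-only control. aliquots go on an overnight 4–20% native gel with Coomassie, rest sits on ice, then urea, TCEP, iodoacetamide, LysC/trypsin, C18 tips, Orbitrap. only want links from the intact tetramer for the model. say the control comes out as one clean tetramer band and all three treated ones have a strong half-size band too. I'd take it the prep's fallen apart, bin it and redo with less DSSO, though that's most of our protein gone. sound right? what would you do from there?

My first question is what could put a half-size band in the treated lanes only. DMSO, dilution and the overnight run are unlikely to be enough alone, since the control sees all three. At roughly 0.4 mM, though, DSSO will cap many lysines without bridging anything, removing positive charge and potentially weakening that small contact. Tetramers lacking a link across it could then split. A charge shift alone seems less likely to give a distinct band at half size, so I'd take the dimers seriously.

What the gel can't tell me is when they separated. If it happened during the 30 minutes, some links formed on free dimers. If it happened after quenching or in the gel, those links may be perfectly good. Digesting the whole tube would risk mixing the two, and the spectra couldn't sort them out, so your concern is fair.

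So does the gel report what's in the tube? Binning assumes it does, which feels safe because the method is called native and the control survives. But the control's lysines are unmodified. Your small contact, weakened by DSSO and perhaps never bridged, could hold in buffer yet fail during a night of electrophoresis that pulls the halves apart. You'd risk discarding intact tetramer and most of your protein.

I'd keep it out of urea and check in solution. Run treated and control samples at similar concentrations, about 100 µL (28 µg) each, through a small size-exclusion column in HEPES/NaCl that resolves 700 from 350 kDa. If the treated protein elutes like the control, collect that peak from the whole prep and digest it, whatever the gel shows. If dimers appear, keep only well-resolved tetramer fractions, and redo the reaction only if too little remains.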